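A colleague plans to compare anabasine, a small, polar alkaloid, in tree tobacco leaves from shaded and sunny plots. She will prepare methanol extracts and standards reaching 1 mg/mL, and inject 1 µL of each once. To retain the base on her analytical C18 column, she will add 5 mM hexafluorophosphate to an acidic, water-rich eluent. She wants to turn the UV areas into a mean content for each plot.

A quick table of contents would treat every peak as repeatable without any evidence that it is. Under such conditions, nicotine at 1 mg/mL in methanol gives distorted peaks that vary between injections, even at 1 µL. It is not established whether anabasine behaves alike, but the small volume is no assurance, and single injections cannot answer the question.

She should first run her most concentrated standard several times, in methanol at 1 µL, and lay the traces over one another to compare both form and area. She should then do the same with an equal load in mobile phase.

Good, consistent peaks in both series would let her keep the plan. If only the mobile phase series is good, that should become her diluent. Where the extracts must remain in methanol, she can try more salt or less volume, with 20 mM or 0.5 µL as starting points because each works for nicotine. Poor peaks in both series would mean that more than the solvent is involved, though those two adjustments are still the first to try.

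I recommend holding the leaf extracts until this comparison, repeated after any adjustment, supports her final conditions.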